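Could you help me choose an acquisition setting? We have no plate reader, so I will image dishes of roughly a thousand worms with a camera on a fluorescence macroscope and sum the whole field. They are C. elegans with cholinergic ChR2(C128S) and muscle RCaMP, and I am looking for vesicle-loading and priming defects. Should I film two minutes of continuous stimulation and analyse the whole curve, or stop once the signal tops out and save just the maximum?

Film the full two minutes. Your camera is still measuring pooled muscle calcium, where a severe loading or priming defect can reach a normal maximum and then fade early. Stopping at the top discards that evidence. Subtract baseline and the blue-light offset, then compare both raw maxima and curves divided by their own maxima. First confirm that unc-17(e113) falls reproducibly outside the spread of wild-type dishes on your macroscope. Some priming mutants do not fade early, so pursue strains that differ on either measure and keep the others classed as undetermined.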